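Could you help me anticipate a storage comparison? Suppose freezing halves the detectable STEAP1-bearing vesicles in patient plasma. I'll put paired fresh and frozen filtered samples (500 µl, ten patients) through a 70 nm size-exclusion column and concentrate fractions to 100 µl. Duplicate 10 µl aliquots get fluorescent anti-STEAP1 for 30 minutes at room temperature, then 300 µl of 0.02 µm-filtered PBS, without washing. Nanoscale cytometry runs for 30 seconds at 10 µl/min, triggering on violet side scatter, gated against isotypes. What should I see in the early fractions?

Your pairing cancels column and concentrator losses, provided they are proportional and similar in both arms. Additive background wouldn't cancel in a ratio, though. Without washing, antibody aggregates remain, and an isotype needn't aggregate like anti-STEAP1. Free antibody scatters too little to trigger, however, and you dilute it 31-fold. Background at a tenth of the fresh signal would only move the ratio from 0.50 to 0.55, and it would have to equal that signal to give 0.75. An antibody-only blank will show where you stand.

Freezing could also alter lipoproteins, which partly co-elute, and so change coincidence. That matters only near the instrument's event-rate limit, which a quick dilution series will check. Missing the smallest vesicles is no objection, since your assumed halving concerns detectable ones.

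You should therefore see STEAP1-positive events peaking in the early fractions of both arms, with frozen counts about half their fresh partners. Each run reads 5 µl, equivalent to at most about 0.8 µl of plasma, so a few hundred positives per run would resolve that comfortably. Spin the antibody before use, and keep the settings matched with beads across measurement days.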